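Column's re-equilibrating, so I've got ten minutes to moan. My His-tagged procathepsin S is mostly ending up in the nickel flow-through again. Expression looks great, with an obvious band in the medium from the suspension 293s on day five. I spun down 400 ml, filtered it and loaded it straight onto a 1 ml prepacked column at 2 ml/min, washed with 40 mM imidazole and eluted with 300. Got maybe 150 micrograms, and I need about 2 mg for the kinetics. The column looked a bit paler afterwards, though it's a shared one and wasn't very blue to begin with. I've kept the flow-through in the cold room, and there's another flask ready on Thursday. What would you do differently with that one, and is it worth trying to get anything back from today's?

The medium is probably stripping your nickel. Many 293 media do this, and 400 ml through an already tired 1 ml column fits the fading colour. Spent medium can also be too acidic for good binding, and 2 ml/min is on the fast side.

On Thursday, concentrate about tenfold and exchange into 20 mM phosphate, 300 mM NaCl, pH 7.4, by tangential flow or dialysis. Avoid acidic conditions, which encourage autoactivation. Load a new or stripped and recharged column at 0.5 to 1 ml/min, wash with 10 to 20 mM imidazole and elute with 300. If exchanging is a pain, a strip-resistant resin such as Ni Sepharose excel takes medium directly.

Today's flow-through is definitely worth rescuing the same way, ideally by tomorrow. The exchange also removes leached nickel, which can occupy the tag. Run the load, flow-through and wash beside BSA standards to see whether 40 mM cost you anything and whether there's 2 mg to recover.

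First, desalt 1 ml of flow-through and mix it with 25 µl of fresh nickel beads for 30 minutes, alongside an untreated sample. Better binding after desalting confirms the medium, while good binding in both blames the column or loading. If neither binds, do an anti-His blot, as the tag may be clipped or hidden, and fall back on ion exchange.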